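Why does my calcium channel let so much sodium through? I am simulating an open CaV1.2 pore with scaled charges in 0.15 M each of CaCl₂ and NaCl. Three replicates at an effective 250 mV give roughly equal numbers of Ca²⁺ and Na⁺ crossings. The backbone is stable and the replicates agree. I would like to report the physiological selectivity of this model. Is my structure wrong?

Rerun the mixture at about 100 mV or less before blaming the structure. Simulated selectivity can fall from tens to one to almost nothing by 200 mV, possibly because the field weakens the Ca²⁺ block that excludes Na⁺. Set the field using V = fELz, with charge-scaling factor f, input field E and box height Lz. Gain crossings through longer runs and replicates, budgeting tens of microseconds. The threshold is known for few models, so compare your two series, report them separately, and compare with other simulations only at matched effective voltage.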